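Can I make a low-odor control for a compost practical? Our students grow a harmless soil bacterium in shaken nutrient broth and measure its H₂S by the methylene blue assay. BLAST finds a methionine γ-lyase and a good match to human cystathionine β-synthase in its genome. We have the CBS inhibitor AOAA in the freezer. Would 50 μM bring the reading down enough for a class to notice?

It may push the reading up. Look up your match's annotated reaction: if it joins O-acetylserine to sulfide, it is a cysteine synthase such as CysK. Your assay reports production minus consumption, and AOAA can block this pyridoxal phosphate-dependent consumer while the lyase continues producing. Neither rich broth nor a small dose rules that out. The rise is known from Shewanella oneidensis, with the mechanism inferred, so compare treated and untreated flasks per unit of cell density before class. For your low control, try 7.5 mM propargylglycine against the lyase.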